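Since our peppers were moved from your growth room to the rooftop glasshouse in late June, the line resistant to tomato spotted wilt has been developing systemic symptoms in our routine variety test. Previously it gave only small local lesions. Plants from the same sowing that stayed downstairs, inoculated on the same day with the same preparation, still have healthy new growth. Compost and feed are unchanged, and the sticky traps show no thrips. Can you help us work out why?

The likeliest cause is heat. Spotted wilt resistance in pepper usually comes from the Tsw gene, which can fail when plants spend several days at around 30 to 32°C or above, especially when young. The virus then escapes the local lesions and spreads, often causing systemic necrosis. A rooftop glasshouse in summer can easily get that hot.

Your downstairs plants make a seed mix-up or resistance-breaking inoculum unlikely. A second virus or a resistance-breaking strain picked up on the roof is a distant second possibility, given the empty traps.

Check the glasshouse records for the fortnight after inoculation, including nights, and put a shaded logger at canopy height, since wall sensors can mislead. Then confirm it this way:

- Inoculate one batch at the four to six leaf stage, using fresh inoculum kept on ice. Hold about ten resistant plants at 22 to 25°C and ten at a constant 32°C under similar light, with susceptible and mock-inoculated controls in each.
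- Score local lesions in the first week, then test uninoculated new leaves by ELISA or RT-PCR at two to three weeks. Systemic infection of the resistant line only in the warm group confirms heat.
- Meanwhile, test affected rooftop plants for spotted wilt, and inoculate their sap onto resistant plants kept cool. Local lesions alone mean the resistance still works against that virus, while systemic spotted wilt suggests a resistance-breaking variant. If the rooftop plants test negative, check for cucumber mosaic virus and tobamoviruses.

For routine testing, the simplest fix is to move back downstairs for the summer. If you must use the roof, shade and cool it to stay below about 28°C, or wait until autumn. Cooling won't cure plants that are already systemically infected, so repeat the test with fresh seedlings before changing the line's rating.

Don't use the affected plants to maintain your inoculum, because passage through them can select for resistance-breaking virus.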